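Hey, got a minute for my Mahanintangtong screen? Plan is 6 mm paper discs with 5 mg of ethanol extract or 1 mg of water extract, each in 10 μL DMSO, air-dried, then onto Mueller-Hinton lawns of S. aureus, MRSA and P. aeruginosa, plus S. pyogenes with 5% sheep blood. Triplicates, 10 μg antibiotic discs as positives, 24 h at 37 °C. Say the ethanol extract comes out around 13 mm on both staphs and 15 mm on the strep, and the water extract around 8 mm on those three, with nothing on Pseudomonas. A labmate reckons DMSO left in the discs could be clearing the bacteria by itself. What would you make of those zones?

Your labmate is right that DMSO will still be there, since it boils at about 189 °C and barely evaporates during air-drying. But it takes concentrations of several percent or more, sustained over hours, to hold these bacteria back. Ten microlitres mixes freely into the agar, and once it has spread through even 1 mL it is down to roughly 1%. That is why this volume normally gives no zone beyond the disc.

Your own comparison would also limit its contribution. Both extracts carry the same DMSO, so even if you blamed the solvent for the entire 8 mm water-extract zone, which is only a 1 mm rim, it couldn't explain 13 to 15 mm. A DMSO-only disc is the routine negative control, and I'd expect growth right up to its edge.

For the extracts themselves, remember that you're loading 5 mg against 1 mg, so the larger zones don't establish greater potency per milligram. Likewise, the strep is on blood agar, so I wouldn't rank it above the staphs on a 2 mm difference.

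I'd take those zones as real antibacterial activity from the extracts. At these loadings, the ethanol extract moderately inhibits all three Gram-positives, with MRSA responding about as well as the other S. aureus, while the water extract is weakly active and neither detectably inhibits P. aeruginosa. The ethanol extract is the one to take forward to MICs.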